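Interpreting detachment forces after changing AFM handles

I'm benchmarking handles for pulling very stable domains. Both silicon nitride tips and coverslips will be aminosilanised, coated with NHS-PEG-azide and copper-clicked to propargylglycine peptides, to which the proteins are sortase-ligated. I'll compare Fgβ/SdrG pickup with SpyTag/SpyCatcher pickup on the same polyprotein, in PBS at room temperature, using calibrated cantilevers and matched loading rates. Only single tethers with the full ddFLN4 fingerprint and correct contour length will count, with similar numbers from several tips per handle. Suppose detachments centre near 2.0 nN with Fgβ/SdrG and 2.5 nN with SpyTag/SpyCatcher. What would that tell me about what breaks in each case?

A detachment trace looks much the same wherever the chain parts, so it helps to list what is under load. Each tether runs through silane, PEG, triazole and sortase junctions on both sides, with the handle in series. Your fingerprint and contour length show that you pulled the right single molecule, but they don't locate the break.

Could the 2.0 nN events be anchor failures? Taken alone they could, since silane attachments can give way in that range. But your SpyTag tethers use the same anchors at the same loading rate and typically survive to 2.5 nN. If shared chemistry set the lower value, it would cap both sets there. That points to the Fgβ/SdrG interface, which is plausible despite being noncovalent because its backbone hydrogen bonds are loaded together in shear. Where the distributions overlap, some of those events will still be anchor failures.

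Could the gap be instrumental? One cantilever can be miscalibrated by ten percent or so, but a 25 percent difference across several tips per handle, with balanced event counts, is hard to explain that way. Nor is unreacted SpyTag a good candidate for the higher population, since that complex should separate at far lower forces without its isopeptide bond.

The 2.5 nN value is the one you can't assign. With the isopeptide formed, the load path is covalent from tip to coverslip, and breaking any link gives the same final drop. The amide is an unlikely weak point compared with the siloxane attachments, which are vulnerable to hydrolysis under tension, although these data cannot distinguish those from other linker bonds.

I would report 2.0 nN as predominantly Fgβ/SdrG unbinding, with good confidence, and 2.5 nN as failure of the covalent tether, probably in the surface chemistry. For SpyTag/SpyCatcher itself, that is only a lower bound on strength at this loading rate. Your comparison supports that reading as designed.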